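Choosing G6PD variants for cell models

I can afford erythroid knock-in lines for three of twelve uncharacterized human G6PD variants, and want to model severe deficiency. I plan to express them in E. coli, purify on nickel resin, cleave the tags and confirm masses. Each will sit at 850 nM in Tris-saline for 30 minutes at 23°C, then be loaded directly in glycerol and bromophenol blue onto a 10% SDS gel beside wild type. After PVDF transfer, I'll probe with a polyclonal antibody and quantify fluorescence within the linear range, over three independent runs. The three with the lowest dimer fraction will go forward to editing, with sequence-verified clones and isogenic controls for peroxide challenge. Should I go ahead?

Picture a G6PD dimer on its way from tube to membrane. During the half hour in Tris-saline, its subunits can associate and separate, and a damaged interface may shift the balance toward monomer. At 850 nM we might miss mild defects, but that is a matter of sensitivity. Tag interference and truncation are unlikely problems, because we cleave the tags and confirm the masses.

Next the dimer enters glycerol and dye, with no heat or reducing agent, and probably survives. Then we switch on the current, and SDS from the gel system reaches it. G6PD subunits are held together by noncovalent contacts, which SDS generally disrupts even without boiling. Wild type and variants will probably all run mainly as monomers of roughly 59 kDa, whatever their state in the tube. Any band at twice that mass could reflect detergent resistance, stray disulfides or aggregation, so a badly folded variant might even appear more dimeric than wild type.

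Could the blot distort things further? A polyclonal antibody is unlikely to lose much binding through one substitution, and working in the linear range deals with saturation. But accurate detection cannot recover an equilibrium lost in the gel, and isogenic controls would expose a poor choice only after we had paid for the lines.

A native method would preserve more of what we want, though we must also ask whether it predicts severity. A red cell cannot replace its enzyme, so severe deficiency often reflects instability, and a variant can dimerize normally when fresh yet decay quickly or catalyse poorly.

I am confident that the SDS ranking risks selecting the wrong three, so I would make two changes before editing. We should measure assembly without detergent, using size-exclusion chromatography at matched protein and NADP+ concentrations and counting tetramers as assembled. We should then choose chiefly on enzyme activity before and after incubation at 37°C, with assembly as supporting evidence.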